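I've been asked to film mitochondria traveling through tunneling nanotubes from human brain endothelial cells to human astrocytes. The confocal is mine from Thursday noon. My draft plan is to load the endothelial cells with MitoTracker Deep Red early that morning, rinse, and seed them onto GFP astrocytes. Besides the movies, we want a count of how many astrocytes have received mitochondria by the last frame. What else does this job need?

It needs an extra day. Freshly loaded endothelial cells pass dye passively to astrocytes, so my last frame could show red cells that never received a mitochondrion. About 24 hours of washout virtually eliminates that staining and leaves the donor mitochondria visible for filming.

I'll move the labeling to Wednesday morning and use 100 nM for 20 minutes. After thorough PBS washes and five changes of medium, the cells will sit in dye-free medium until Thursday morning. Then I'll rinse and harvest them, wash the pellet twice, and seed them onto the astrocytes.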